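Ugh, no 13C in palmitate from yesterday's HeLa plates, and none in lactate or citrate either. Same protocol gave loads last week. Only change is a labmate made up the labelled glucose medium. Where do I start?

Start with the medium. My bet is that it was made with ordinary glucose. Lactate labels within minutes, so finding nothing there or in citrate puts the problem well upstream of lipogenesis.

The quickest test is to run some leftover or spent medium for glucose labelling, alongside one of last week's good extracts. Meanwhile, ask your labmate to show you the actual bottles and the calculation. These are the possibilities, likeliest first:

1. Unlabelled glucose went in, or the plates got the wrong bottle. You'll see normal glucose levels, all unlabelled. Remake the medium from the tracer stock that worked last week.

2. The tracer was left out or badly underdosed. In glucose-free base, you'll see very little glucose and probably much less lactate. Check the arithmetic: 10 mM uniformly labelled glucose is about 1.86 g/L, and 25 mM is about 4.65 g/L.

3. The base already contained glucose. This normally dilutes the label, so it would only explain a near absence if little tracer was added. You'll see a mix of labelled and unlabelled glucose. Use glucose-free base and dialysed serum.

4. A different tracer was picked up. Glucose labelled only at carbon 1, for example, gives M+1 lactate, which you'd miss if you only checked M+3. Read the vial and inspect the full isotopologue distribution.

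If the medium is properly labelled, last week's extract tells you where to look next. If that also reads unlabelled, check that the acquisition and processing methods include the heavy ions. If it looks fine, suspect a plate or sample mix-up, and check yesterday's spent medium for labelled lactate.

Before repeating the whole experiment, give one well fresh medium for an hour. With uniformly labelled glucose, you should see strong M+3 lactate and clear M+2 citrate. Freeze an aliquot of every batch from now on, and keep yesterday's extracts, which may serve as natural abundance controls if the glucose was simply unlabelled.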